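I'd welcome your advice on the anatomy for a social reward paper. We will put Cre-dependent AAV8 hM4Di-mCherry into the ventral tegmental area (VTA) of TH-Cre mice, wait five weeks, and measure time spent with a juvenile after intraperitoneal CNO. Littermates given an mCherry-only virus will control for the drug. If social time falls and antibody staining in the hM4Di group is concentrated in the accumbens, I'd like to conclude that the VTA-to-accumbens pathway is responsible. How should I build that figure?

A stain for hM4Di-mCherry shows where there is enough receptor to detect, and that may be only part of the territory the neurons supply. In your preparation, the fusion can appear mainly in ventral striatum while unfused mCherry labels striatum more broadly, although the midbrains look alike. Because injected CNO can suppress firing at the soma, outputs with little visible label could be inhibited along with the accumbens.

Build the projection panel from your mCherry-only littermates. The evidence for the mismatch is qualitative and comes from separate animals, so careful matching is what will make your figure interpretable.

First, give both groups the same serotype and promoter, comparable titers, the same coordinates and volume, and the same five weeks of expression. Set aside several brains from each.

Second, take equivalent levels through midbrain and striatum, run all the antibody staining as one batch, and acquire every image with identical settings.

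Third, measure dorsal striatal label in each mouse and set it beside that animal's counts of labeled VTA and substantia nigra neurons. Look closely at lateral VTA and nigra, since extra cells there could account for extra dorsal fibers.

Fourth, describe the fusion panel as the distribution of detectable receptor. Any statement that a region was spared needs release measurements there in intact mice, with and without systemic CNO.

Then let the comparison determine the claim. Matching cell populations with matching fiber patterns mean you can use the fusion map. Different populations mean you should co-express a distinguishable cell-filling reporter with the receptor before choosing a map. Matching populations with broader mCherry fibers mean you should show the broader field as potentially affected, and attribute the social effect to inhibition of VTA neurons without singling out their accumbens output.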